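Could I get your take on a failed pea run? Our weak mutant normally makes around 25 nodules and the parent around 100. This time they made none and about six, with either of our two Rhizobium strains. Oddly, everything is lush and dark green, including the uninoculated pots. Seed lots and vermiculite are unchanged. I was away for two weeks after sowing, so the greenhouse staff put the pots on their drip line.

The drip line almost certainly carried fertilizer. Dark green uninoculated peas in vermiculite must be getting nitrogen, and nitrate suppresses nodulation with either strain, taking a weak mutant to zero first.

Ask the staff what they feed, and check the dripper output and pot drainage with nitrate strips. Typical feeds contain 100 to 200 ppm nitrogen, which is plenty to do this. If the line was plain water, test your own nutrient solution.

Resow in fresh vermiculite and clean pots, since flushing these plants won't give comparable counts. Inoculate as usual, use nitrogen-free feed, and label the pots to keep them off the line. A wick reservoir will cover future absences. Uninoculated controls should turn pale by three to four weeks, once seed reserves run out.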